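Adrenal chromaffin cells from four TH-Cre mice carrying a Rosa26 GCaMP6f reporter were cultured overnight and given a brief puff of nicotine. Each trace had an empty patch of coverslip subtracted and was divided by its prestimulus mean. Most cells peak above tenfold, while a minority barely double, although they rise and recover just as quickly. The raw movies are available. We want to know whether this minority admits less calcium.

Start from what the camera collects. Subtracting empty coverslip leaves resting indicator fluorescence G plus cellular autofluorescence A, so F0 = G + A. Stimulation multiplies only the indicator's light by R, giving F = RG + A. Dividing yields:

F/F0 = 1 + (R − 1) × G/(G + A).

Expression therefore cancels only when G greatly exceeds A. GCaMP6f is dim at rest, and TH-Cre labeling can be uneven even with Rosa26. If R is 13 and the indicator supplies one twelfth of the baseline, the ratio is just 2. The factor G/(G + A) scales the whole transient, leaving its timing intact.

So plot peak ratio against background-subtracted baseline at identical settings, then compare time to peak and half-width. If the small responders are dim with normal kinetics, suspect weak expression before reduced calcium entry, and report dim and bright cells separately.

This autofluorescence explanation is plausible but untested. Check it by measuring A in reporter-negative cells and staining for GFP and tyrosine hydroxylase. For future cultures, consider Sox10-Cre for more uniform labeling.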